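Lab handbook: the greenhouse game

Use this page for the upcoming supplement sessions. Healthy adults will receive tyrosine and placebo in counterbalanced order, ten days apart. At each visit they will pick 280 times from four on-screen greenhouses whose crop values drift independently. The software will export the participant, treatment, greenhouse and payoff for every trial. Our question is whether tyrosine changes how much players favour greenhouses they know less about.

1. Plan for two fits with different repetition terms, because this choice changes the answer. In healthy adults choosing among four drifting rewards, a previous-choice bonus places tyrosine's exploration effect near zero. A decaying trace of the whole choice history fits clearly better and shows a borderline decrease.

2. Learn each greenhouse's expected payoff μ with a Kalman filter. This running estimate tracks its own uncertainty, which suits changing rewards.

3. Set the exploration bonus U to the number of distinct other greenhouses visited since this one was last picked (0–3). With this learner and task, the count fits at least as well as the filter's uncertainty.

4. Reset the trace H to zero each session. After every pick, update all four greenhouses with H ← H + α(chosen − H), where chosen is 1 or 0. This lets older picks retain some influence.

5. Make choice probabilities proportional to exp[β(μ + φU + ρH)], so that consistency β, directed exploration φ and repetition ρ each have a parameter.

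6. Fit hierarchically, with treatment shifts on β, φ and ρ. First fix α at 1, giving the previous-choice model. Then estimate α between 0 and 1, with its own shift. Change nothing else, so any difference comes from the repetition term.

7. Compare leave-one-out predictive fit, α and the φ shift. If fit ties and α is near 1 under both treatments, keep the simpler model, since the trace adds nothing. If the trace wins and the shift holds, use it and report the agreement.

8. If the shift moves, simulate known shifts in φ, ρ and α, alone and together, and fit both models to them. Both recover parameters in single-condition simulations, but that leaves open whether treatment changes in exploration and repetition get confused.

9. Use the trace estimate if that model separates the simulated shifts and fits the real sessions better. Otherwise, report both estimates and state that the effect depends on the model.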